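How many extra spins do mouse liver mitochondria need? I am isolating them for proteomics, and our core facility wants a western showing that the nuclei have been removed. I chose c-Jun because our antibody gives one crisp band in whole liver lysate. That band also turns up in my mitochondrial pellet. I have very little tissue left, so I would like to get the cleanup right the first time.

Possibly none. Probe for histone H3 before spinning again. In some human cells, c-Jun and Jun-D are mitochondrial residents too, so their presence cannot prove nuclear carryover. Whether mouse liver behaves likewise is less certain, and a crisp lysate band tells you nothing about location.

Compare equal protein from your nuclear and mitochondrial fractions. If H3 is strong in the first and absent or barely visible in the second after a long exposure, the prep passes the nuclear check despite c-Jun. Repeat the low-speed spin only if H3 is clearly there.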